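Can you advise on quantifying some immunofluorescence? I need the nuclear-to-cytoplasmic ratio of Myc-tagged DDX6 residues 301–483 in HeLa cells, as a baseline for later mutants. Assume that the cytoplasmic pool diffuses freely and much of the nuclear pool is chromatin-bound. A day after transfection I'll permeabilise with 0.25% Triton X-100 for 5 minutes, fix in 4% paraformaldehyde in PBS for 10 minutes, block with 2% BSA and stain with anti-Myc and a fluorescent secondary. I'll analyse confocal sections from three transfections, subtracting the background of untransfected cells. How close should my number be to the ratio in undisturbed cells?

I'm following what happens to each pool in the order the steps are given. The Triton comes before the fixative, so the cells spend five minutes with their membranes dissolved and nothing holding soluble proteins in place. This fragment is only a little over 20 kDa, and a freely diffusing protein that small crosses a cell in seconds. I would expect most of the cytoplasmic pool to wash out, along with any free nuclear protein, while much of the chromatin-bound pool stays.

That removes most of the denominator. As a rough illustration, retaining 70% of the nuclear signal and 10% of the cytoplasmic signal turns a true ratio of 1 into 7. Subtracting untransfected background cannot restore lost protein, and it leaves a small, noisy divisor. Later mutants would also be misleading, because one that binds chromatin poorly could look defective in nuclear entry.

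I also wonder whether paraformaldehyde could redistribute the protein. Crosslinking is not instantaneous, so modest shifts are possible, but it would take a severalfold shift to rival the extraction, and by then the mobile pool is already gone.

I expect your number to be far too high, plausibly severalfold or more, with cells looking almost exclusively nuclear. I would fix first in 4% paraformaldehyde for 10–15 minutes, wash, and only then permeabilise with Triton and stain. That should give a reasonable baseline, which live imaging of a fluorescent fusion could cross-check, allowing for its larger tag. I would keep the original order only as a separate assay of extraction-resistant binding.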